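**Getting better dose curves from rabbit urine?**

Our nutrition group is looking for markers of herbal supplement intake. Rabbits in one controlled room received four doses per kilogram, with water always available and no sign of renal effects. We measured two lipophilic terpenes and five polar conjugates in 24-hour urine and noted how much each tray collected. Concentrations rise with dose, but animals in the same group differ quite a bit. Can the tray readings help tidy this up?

**Accepted answer:** Possibly for some conjugates, but multiplying the whole panel by volume could leave most curves worse. A whole day's urine from uniformly kept animals already averages over much of their drinking. Your scatter may instead reflect uptake, metabolism and extraction, and urine lost on fur or trays becomes a new error once you multiply. Terpene concentrations may barely depend on flow anyway.

In rats, expect polar metabolites to improve by a few hundredths of R² at best. Support for that figure is sparse, so rabbits need their own check.

See first whether volume tracks dose, which would make conversion change the trend itself. Next, take logs of detected concentrations and their volumes and subtract the dose-group means, giving c and v. Log amount has residual variance Var(c) + Var(v) + 2Cov(c,v), so it is tighter only when Cov(c,v)/Var(v) is below −0.5.

Finally, compare both dose fits in the same rabbits, including amount per kilogram if weights differ. Bootstrap within groups, and stay with concentration wherever the advantage is doubtful.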